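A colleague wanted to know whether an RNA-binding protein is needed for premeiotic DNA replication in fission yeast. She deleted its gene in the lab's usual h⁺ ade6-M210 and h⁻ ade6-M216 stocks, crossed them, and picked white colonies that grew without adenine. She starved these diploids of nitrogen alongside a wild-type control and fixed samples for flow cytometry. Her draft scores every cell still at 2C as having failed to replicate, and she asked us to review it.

A starved diploid enters meiosis only if it expresses both mating types. Adenine selection does not ensure this, so her cultures will include cells expressing just one, probably through mat1 switching. These should stay at 2C regardless of her deletion, while cells that mate inflate the higher peaks.

She should remake the mutant and control from mat1-P and mat1-M parents that both carry the nonswitching H1Δ17 mutation. Linking natMX to one allele and hphMX to the other lets her select for both with two antibiotics. She should repeat the starvation with fresh double-resistant colonies before claiming a replication defect.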